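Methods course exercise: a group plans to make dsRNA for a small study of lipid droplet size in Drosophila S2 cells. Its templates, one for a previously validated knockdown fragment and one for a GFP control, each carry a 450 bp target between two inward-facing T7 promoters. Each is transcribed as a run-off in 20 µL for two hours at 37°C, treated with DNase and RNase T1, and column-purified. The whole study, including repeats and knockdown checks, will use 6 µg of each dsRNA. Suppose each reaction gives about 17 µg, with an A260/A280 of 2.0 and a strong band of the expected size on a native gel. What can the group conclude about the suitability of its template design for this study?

Each reaction gives about 17 µg and the whole study needs 6 µg of each RNA, so one reaction covers the work nearly three times over. A well-optimised T7 reaction can yield more, but that matters only if the shortfall signals a bad product or leaves the group without enough.

The opposing promoters make both strands in one tube. Polymerases travelling towards each other may interfere, and one promoter may fire better than the other, leaving surplus single strand. Either could lower the yield, but the complementary strands that are made should anneal readily during the incubation.

I next wonder whether the 17 µg is really duplex. DNase removes the template, but also releases small fragments that absorb at 260 nm, as do unused nucleotides. The column should remove most of both. RNase T1 cuts after unpaired guanosines, so it destroys surplus single strand and trims loose ends while sparing the duplex under ordinary conditions. That cleanup lowers the apparent yield, and it also makes a strong surviving band of the expected size good evidence of double-stranded RNA. The ratio of 2.0 cannot establish strandedness, but it gives me no reason to suspect substantial protein carryover.

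The absorbance conversion factor differs somewhat between single and double strands, though by far too little to erase this margin. Run-off transcription can also add a few stray terminal bases, which should hardly matter once Dicer cuts a 450 bp duplex into small pieces.

As for the cells, S2 cells take up long dsRNA, and they lack the interferon response that would make it troublesome in mammalian culture. The targeting fragment is already validated, and the GFP RNA controls for exposure to a duplex of the same length made in the same way.

I would conclude that the template design is suitable for this study and use these preparations without redesign or yield optimisation. I am confident about that on the stated results. Effective depletion in the group's own cells remains an expectation, which the knockdown checks already budgeted will test.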